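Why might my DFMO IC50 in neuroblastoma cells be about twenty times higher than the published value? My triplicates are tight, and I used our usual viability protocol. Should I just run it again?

I wouldn't repeat it unchanged, because tight triplicates suggest a systematic difference. My best bet is that your usual protocol is too short. DFMO is mainly cytostatic, and cells need several divisions to run down their polyamines, so a 48 or 72 hour assay can greatly understate its potency.

- Check the paper's duration, cell line and units first. Millimolar IC50s are common in short assays, and sensitivity varies between lines.
- Your readout may be understating the effect, since ATP and dye reduction don't always track cell number, and confluent controls compress the difference. Seed sparsely and count cells or nuclei.
- Polyamines from serum can bypass the block, so compare with dialysed serum.
- The stock is less likely, but make it fresh in water, use the right molecular weight for the salt, and check that top doses don't acidify the medium.

Next time, run about 10 µM to 10 mM, read at days 3 and 7, and refresh drug and medium every two to three days. Include a rescue with 10 to 100 µM putrescine to confirm the effect is on target.

If the curve shifts left by day 7, you have your explanation. If it doesn't, measure putrescine and spermidine to see whether they're being depleted, and test the paper's most sensitive line alongside yours.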